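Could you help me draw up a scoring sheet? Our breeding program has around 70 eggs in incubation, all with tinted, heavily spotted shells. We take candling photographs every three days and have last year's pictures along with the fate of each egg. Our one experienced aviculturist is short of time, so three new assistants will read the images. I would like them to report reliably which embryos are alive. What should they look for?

Most people would begin with the poultry rule that vessels mean life and a blood ring means death. Through spotted shells, a photograph may show neither. Assistants who need vessels before answering "alive" will therefore write off living embryos.

Build the sheet around the air-cell boundary. It is a coarser feature that remains clean while the embryo lives and becomes hazy as dead contents disintegrate.

First, make sure every session includes a picture lit from each end, and assemble examples of known status at each age from last year.

Next, tell the assistants to locate the bright air space in the blunt-end view. They should enter ALIVE when its edge against the darker contents is sharp and smooth, NOT ALIVE when it is hazy or just a vague hollow, and UNREADABLE when the picture is poor. State explicitly that failing to see vessels does not mean death. When unsure, they should turn to the pointed end, where a clear shadow outline and uniform darkness both suggest life. They should ignore how big the shadow is, as decomposing yolk can fill much of the egg.

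Then use last year's hatched eggs to find the age from which the edge is consistently sharp, and draw no conclusion from haze before it. Infertile eggs lack a sharp edge too. You can recognize them because their early pictures show no growing, clearly outlined shadow.

Run a blind practice round on known images that are not among the examples. For each assistant, divide correct alive calls by all living cases, and correct dead calls by all dead cases. Calculate kappa between assistants, and compare features using logistic regression against true status, allowing for scorer and repeated images of each egg. This matters because the advice rests on one species at one site, and the boundary has not been validated alone. A beginner may miss as many as half the deaths.

Finally, have your aviculturist recandle every proposed discard, checking for stalled growth, a shadow that shifts, and fluid running into the air-cell area when gently tilted.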